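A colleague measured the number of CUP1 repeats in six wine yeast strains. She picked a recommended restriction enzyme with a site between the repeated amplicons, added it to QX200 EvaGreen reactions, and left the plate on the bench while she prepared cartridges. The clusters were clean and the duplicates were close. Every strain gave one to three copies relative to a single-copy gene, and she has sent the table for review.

The table is not ready, because nothing shows that the enzyme cut. Droplets count separate pieces of DNA, so ten repeats on one fragment can register as a single copy while giving clean, reproducible clusters. Some recommended enzymes, including HindIII-HF and BamHI-HF, may do very little in this supermix until warmed, whereas ScaI-HF can work on the bench. That knowledge rests on narrow evidence, and her enzyme needs its own check.

She should combine about 140 ng of yeast DNA with 5.5 U of enzyme in 22 µL of 1× supermix, preparing one tube for room temperature and one for 37 °C. After 15 minutes, both go on agarose next to undigested DNA and a digest in the supplied buffer. A persistent high-molecular-weight band indicates failure.

She should repeat the measurement under a condition that reproduces the control smear, changing enzymes or predigesting if necessary, and see that blanks stay clean. Since a smear cannot prove that every repeat was separated, one strain should also give the same number after a separate digestion.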